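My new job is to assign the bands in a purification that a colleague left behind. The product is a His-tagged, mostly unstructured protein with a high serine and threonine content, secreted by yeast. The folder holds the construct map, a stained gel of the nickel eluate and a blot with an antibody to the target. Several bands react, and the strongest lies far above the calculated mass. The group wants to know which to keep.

My instinct is to keep the top band, but what would show that it is whole? Its height would not, because O-mannosylation can slow a cleaved chain beyond the position expected for the complete one. The antibody needs only its epitope. Even resin binding under denaturing conditions is inconclusive, since pieces without tags can come along, probably through native histidines.

I will first search the map for basic residues where a cut would separate the tag from both a likely glycosylated stretch and a histidine cluster. Even three alternating histidines count. If such a site exists, a tagless glycosylated fragment becomes a leading candidate.

Next I need anti-tag blots, preferably with the tag at each end in turn, and above all Edman starts for every major band. Counting from each start to the construct's end at 110 Da per residue gives an upper limit on polypeptide mass. Mannosidase can reveal sugars, but incomplete digestion or contaminating proteases make the digested band unreliable for length.

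I will recommend a band as complete only with evidence for both termini.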